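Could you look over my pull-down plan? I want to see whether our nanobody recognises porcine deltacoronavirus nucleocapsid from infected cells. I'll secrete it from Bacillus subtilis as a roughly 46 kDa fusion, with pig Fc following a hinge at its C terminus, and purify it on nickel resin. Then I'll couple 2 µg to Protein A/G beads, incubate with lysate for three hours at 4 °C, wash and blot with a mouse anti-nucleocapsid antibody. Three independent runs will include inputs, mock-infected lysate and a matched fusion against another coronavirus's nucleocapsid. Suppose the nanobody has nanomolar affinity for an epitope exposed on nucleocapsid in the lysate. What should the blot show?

Your fusion first has to fold outside a Bacillus cell, among secreted proteases that could clip its hinge. Extensive clipping would leave the beads carrying Fc without nanobody. However, if the purified material runs mainly at 46 kDa, that has not happened on a scale that matters. It will lack Fc glycosylation, but Protein A/G binding does not depend on that glycan, and pig IgG binds these beads well.

On the beads, it then spends three cold hours with nucleocapsid, conditions in which nanobodies are generally stable. Two micrograms is about 40 pmol, or roughly 80 nM in an assumed 0.5 mL, which is ample for nanomolar binding. Some antigen could dissociate during washing, but nucleocapsid oligomerises and can hold several neighbouring nanobodies at once. Ordinary cold washes should leave plenty bound.

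At elution, the fusion enters the sample too and runs fairly close to nucleocapsid, which is roughly 40 kDa. An anti-mouse secondary that cross-reacts with pig Fc could therefore give a nearby band. It would have to be strong and poorly resolved to obscure your result, and it would also appear in the mock and control-fusion lanes. A cross-adsorbed secondary makes this unlikely.

I would expect a clear nucleocapsid band in the infected input and in your nanobody's pull-down from infected lysate. It should be absent from mock samples and absent or faint with the matched control fusion, provided that nanobody does not cross-react. That pattern would support recognition of nucleocapsid from infected cells, and the plan is sound as it stands.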